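Read hastily, partial inhibition of a chemically modified transporter says that the modified protein still works. In fact, too little reagent may be crossing the cell membrane to its inward-facing site. With enough detergent to let it in, inhibition becomes complete.

Similarly, when no lipid passes between cells separated by a fine-pored insert, contact seems necessary. Yet unfiltered donor medium can deliver the lipid, so the insert possibly stops large carriers. In both cases I could mistake an obstructed route for biology.

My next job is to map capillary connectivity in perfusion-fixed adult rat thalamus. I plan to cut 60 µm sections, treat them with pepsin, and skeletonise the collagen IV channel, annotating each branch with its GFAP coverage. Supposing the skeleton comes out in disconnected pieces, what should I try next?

My antibody also has something to cross, because astrocyte processes surround its target. Whether they really block it is untested, but heavily GFAP-wrapped rat segments often lack collagen IV staining, even in healthy brain after pepsin. I would undercount connections and lose the best-covered branches.

I have no proven equivalent of the detergent, so I'll bypass the obstacle, as the unfiltered medium does, and label vessels independently. Lowering thresholds won't restore long blank stretches. In mice, tomato lectin can label incompletely and fluorescent gelatin can diminish GFAP staining, so I'll pilot a cold dextran–acrylamide cast. Before skeletonising it, I'll check its continuity through GFAP-dense stretches and compare GFAP with conventionally fixed tissue.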